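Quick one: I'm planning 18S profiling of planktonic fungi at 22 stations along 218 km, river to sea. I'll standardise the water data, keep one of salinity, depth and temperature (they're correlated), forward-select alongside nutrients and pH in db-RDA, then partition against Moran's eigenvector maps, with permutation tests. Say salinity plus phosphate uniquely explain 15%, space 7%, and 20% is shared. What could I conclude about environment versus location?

Adding up the fractions, I get 35% for environment in total, 27% for space and 42% together, leaving 58% unexplained. I'm assuming these are adjusted R² values.

I wonder first whether keeping salinity rather than depth or temperature decides the ranking. With the spatial model unchanged, a substitute would have to cut the environmental total by eight points, nearly a quarter, just to produce a tie. Strongly correlated variables carry mostly the same information, so that seems unlikely, and salinity is the natural biological choice from river to sea. Restoring the dropped variables would, if anything, tend to increase the environmental share. Swapping them is an easy check, but the choice mainly affects what I call the gradient.

Then I consider the shared 20%. It exceeds the eight-point gap, so it could reverse the causal ranking if it mostly reflected transport and mixing. Along an estuary, water chemistry and position naturally change together, and the partition cannot divide that portion. It leaves the comparison of unique fractions intact, though.

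Provided the permutation tests support the unique fractions, I would conclude that measured environment explains more of the fungal community variation than location alone, 15% against 7%, with the largest explained portion being spatially structured environmental variation attributable to neither separately. I would describe salinity as representing the salinity, depth and temperature gradient, and treat the twofold ratio as approximate, since those tests don't test the difference. The spatial 7% could reflect dispersal or unmeasured conditions.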